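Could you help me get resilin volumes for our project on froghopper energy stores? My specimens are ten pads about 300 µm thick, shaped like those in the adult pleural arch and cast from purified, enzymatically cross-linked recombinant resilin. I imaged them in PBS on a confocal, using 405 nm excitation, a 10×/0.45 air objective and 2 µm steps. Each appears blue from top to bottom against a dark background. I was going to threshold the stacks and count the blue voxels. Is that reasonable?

Threshold the blue channel and count the voxels, as you propose. That approach goes wrong in thick insect skeleton, such as a real pleural arch, because chitinous cuticle also fluoresces blue at 405 nm and gets counted as resilin. There you would stain the resilin with Acridine Orange to separate the two. Your pads are cast from purified protein and contain no cuticle, so the only boundary to find is between resilin and buffer. Your existing stacks will do.

1. Confirm that each stack includes the whole pad, with dark slices above and below it. Look for saturation, which can make edges spread outwards.
2. Measure the intensity of the buffer and of the pad's interior, and begin with a threshold halfway between them. The 405 nm line is far from resilin's excitation optimum near 320 nm, but you already have signal through the full depth.
3. Apply the same rule to all ten pads. Inspect the masks from the side to make sure that they follow the deepest surface, and exclude bubbles and loose debris.
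4. Correct the depth scale. With an air objective, the focus moves further inside the specimen than the stage does. Multiply the step by approximately the refractive index of the medium, about 1.33 for PBS, giving 2.66 µm. Omitting this would leave your volumes about a quarter too small. A dense gel has a somewhat higher index than buffer, so check one pad's thickness by viewing it on its side.
5. Calculate volume as voxel count × pixel width × pixel height × corrected step. Divide cubic micrometres by one billion to get cubic millimetres.
6. Repeat with moderately higher and lower thresholds, and report the resulting range.

Give the buffer and its pH alongside the volumes, because they affect how much resilin swells.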